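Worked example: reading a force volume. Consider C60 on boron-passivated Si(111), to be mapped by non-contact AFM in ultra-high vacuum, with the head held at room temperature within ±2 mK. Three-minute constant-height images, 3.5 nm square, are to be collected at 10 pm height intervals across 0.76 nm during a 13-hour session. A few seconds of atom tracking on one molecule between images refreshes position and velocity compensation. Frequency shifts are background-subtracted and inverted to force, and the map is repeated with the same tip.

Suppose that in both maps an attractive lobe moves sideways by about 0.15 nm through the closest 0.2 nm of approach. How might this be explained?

The closest 0.2 nm spans about twenty images, or at least an hour, so drift could in principle shear the stack. It would need to accumulate at roughly 7 pm per image. However, atom tracking resets the position between images, so errors do not add up. With velocity compensation and ±2 mK stability, the residual is probably of order 10 pm or less, far below 150 pm. Drift would also move the whole molecule and would hardly recur over the same heights in both maps.

What the repeat does not cancel is the tip. Both maps use the same apex, and background subtraction removes only the long-range force. An asymmetric apex or a directional dangling bond can produce a slanting attractive region, while the apex or molecule can deflect under load. Displacements of around 0.1 nm are plausible at close approach.

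The movement is therefore best read as a real, height-dependent feature of the tip–C60 interaction, most likely directional bonding with some mechanical relaxation as different atoms come into range. It need not represent a slanted feature of the undisturbed molecule. Mapping with a different apex would help separate the tip's contribution from the molecule's.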